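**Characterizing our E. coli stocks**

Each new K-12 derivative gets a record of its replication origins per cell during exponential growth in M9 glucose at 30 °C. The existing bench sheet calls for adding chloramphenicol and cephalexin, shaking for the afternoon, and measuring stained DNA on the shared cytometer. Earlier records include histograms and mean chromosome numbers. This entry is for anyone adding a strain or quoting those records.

The chloramphenicol on that sheet matters, because origins can keep firing after translation stops, even when peaks look clean.

1. Substitute rifampicin (300 µg/ml), which stops initiation sooner, and add cephalexin (36 µg/ml) simultaneously to prevent division.
2. Wait about four hours, until profiles stabilize, so that forks finish. Then average chromosomes per cell.
3. Mark older values as upper bounds, since they may be around a quarter too high.
4. Check both treatments on one divided culture, because the effect has not appeared consistently across labs.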